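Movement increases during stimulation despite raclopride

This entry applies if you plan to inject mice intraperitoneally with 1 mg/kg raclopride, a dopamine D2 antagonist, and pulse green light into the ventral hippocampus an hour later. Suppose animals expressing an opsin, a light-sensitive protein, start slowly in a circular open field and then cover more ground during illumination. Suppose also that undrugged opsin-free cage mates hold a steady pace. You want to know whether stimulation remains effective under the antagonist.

Test opsin-free mice under the same drug and light before interpreting the increase. On this raclopride regimen, mice cover more ground during green ventral hippocampal pulses even without an opsin. The rise is missing in undrugged opsin-free mice, so your steady cage mates cannot rule it out.

To obtain a valid comparison, follow these steps.

1. Schedule raclopride and saline for both groups, counterbalanced and three days apart. Use the same light power and timing, and equalise previous exposure.
2. Score each session as illuminated distance per minute minus baseline distance per minute. Do not divide by the baseline, which the drug depresses.
3. Inspect the controls' drug and saline scores individually. A combined average can mask the rise.
4. Under each treatment, take the opsin mean minus the control mean and compute its confidence interval. Reading this as the opsin's effect assumes that it adds to the nonspecific one.
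5. Compare the two estimates to see whether raclopride weakens the response. A reduction could come from general motor suppression, so it does not prove that the pathway was blocked.

These steps reveal the unwanted rise without eliminating it. Its source remains uncertain, so investigate on your own rig. Run the opsin-free mice twice under raclopride, tethered each time, once with the laser and once without. Counterbalance the order and score the same minutes.

- If activity rises more or falls less with the laser, light is implicated. Shielding the fibre connections is the first thing to try, followed by a retest.
- If it rises similarly in both sessions, it is drifting. Vary light onset and compare only matching times.
- If there is neither a rise nor a difference, and intervals are narrow, the problem is negligible in your setup.

In every case, retain the drugged controls as your reference. Record a wide interval around zero as unresolved, and report continued effectiveness only when drugged opsin mice reliably outgain those controls.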